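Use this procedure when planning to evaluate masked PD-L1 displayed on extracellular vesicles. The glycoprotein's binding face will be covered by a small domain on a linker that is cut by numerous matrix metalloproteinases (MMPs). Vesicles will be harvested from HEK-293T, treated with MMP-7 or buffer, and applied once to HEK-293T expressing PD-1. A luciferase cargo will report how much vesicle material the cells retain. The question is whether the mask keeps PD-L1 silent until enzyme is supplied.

1. Run undigested vesicles beside unmasked PD-L1, a length-matched 3C protease linker version and mock vesicles without PD-L1, using equal amounts. Buffer treatment alone does not guarantee an uncut linker. MMPs from HEK-293T itself can bring a masked glycoprotein close to full activity, making a good mask look useless. Results are not the same in every lab, so make this comparison with your own stocks.

2. Digest each masked version with its protease and confirm that activity returns. A misfolded protein would otherwise pass as tightly masked.

3. Calculate leak as (undigested − mock)/(unmasked − mock), which puts batches on a common scale. If it is acceptable for your application, keep the cells and stop here. If the 3C version also leaks, improve the mask, because it is failing without MMP cleavage.

4. If only the MMP version leaks, blot undigested and MMP-digested vesicles carrying a tagged mask. Probe for both the tag and PD-L1, because cutting removes the tag and leaves a smaller protein. Suspect the producers if the material is already cut. Suspect the readout cells if it is intact, as they can activate vesicles made elsewhere.

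5. Titrate marimastat at the suspect stage, or at both if unsure. Given throughout, this broad MMP inhibitor lowers background with increasing dose but leaves a remainder, perhaps because some MMPs escape it. Remove it before MMP-7 treatment so that digestion can work.

6. If the remainder is too high, knock out MMP-2, -11, -15, -16 and -17. All five are well expressed at the mRNA level, and the responsible enzyme is unknown. Electroporate Cas9 with three guides per gene, sort single cells and sequence each locus to confirm the edits.

7. Use the knockout for both vesicle production and readout. In a single-round assay this eliminates the background at no cost in yield, and MMP-7 still gives full activity. Repeat steps 1 to 3 and judge the mask on those values.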